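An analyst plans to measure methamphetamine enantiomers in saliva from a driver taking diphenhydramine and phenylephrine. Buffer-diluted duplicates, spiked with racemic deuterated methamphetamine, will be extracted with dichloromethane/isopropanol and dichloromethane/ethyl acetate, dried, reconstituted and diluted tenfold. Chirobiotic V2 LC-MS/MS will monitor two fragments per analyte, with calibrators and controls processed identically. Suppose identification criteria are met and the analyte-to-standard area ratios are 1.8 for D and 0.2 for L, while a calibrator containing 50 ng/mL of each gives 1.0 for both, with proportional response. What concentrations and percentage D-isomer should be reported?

With proportional response, each concentration is 50 ng/mL multiplied by the specimen's area ratio over the calibrator's. Identical processing cancels the dilutions, and the racemic deuterated standard gives each enantiomer its own reference.

I did consider whether the driver's medicines could interfere. Neither converts to methamphetamine, and their protonated masses, 256 for diphenhydramine and 168 for phenylephrine, differ from its 150. Phenylephrine can lose water in the source to give 150, but it is polar and extracts poorly into these solvents. It would also have to match the retention time and fragment ratio, so your satisfied identification criteria make a meaningful contribution very unlikely. Diphenhydramine will extract and could suppress ionisation if it co-eluted, but the deuterated standard would be suppressed almost equally, and the tenfold dilution reduces the effect further. Neither gives you a reason to adjust the result.

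Report 90 ng/mL D-methamphetamine and 10 ng/mL L-methamphetamine, on the same concentration basis as the calibrator. That is 100 ng/mL in total and 90% D-isomer, which the listed medicines do not explain.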